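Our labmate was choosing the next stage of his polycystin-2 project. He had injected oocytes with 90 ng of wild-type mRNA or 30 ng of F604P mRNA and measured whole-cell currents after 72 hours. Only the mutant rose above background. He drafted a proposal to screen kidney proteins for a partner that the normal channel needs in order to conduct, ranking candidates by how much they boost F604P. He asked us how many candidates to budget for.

This pattern arises when oocytes are clamped before wild-type current has emerged. At 90 ng, the channel can be undetectable on days 3–5 yet conduct on day 7 with no added partner. Before budgeting, he should repeat that dose, wait a week, and compare against equally old water controls, confirming suppression by D643K co-injected 1:1. That also tests the timing, which has only one laboratory's support. Any later screen should use wild type, because ranking on F604P could discard real enhancers. Polycystin-1 can boost the normal channel while cutting the mutant's inward current.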